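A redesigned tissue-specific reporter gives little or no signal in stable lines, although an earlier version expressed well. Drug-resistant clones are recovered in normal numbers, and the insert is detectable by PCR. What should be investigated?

Suspect the redesign first. Drug resistance and a positive PCR show that the marker and a short stretch of DNA are present, but neither shows that the reporter can work. Sequence the whole plasmid and compare it with the old version, looking for a frameshift, a poor Kozak context, a new upstream ATG, or a lost intron or polyadenylation signal. Check also for trimmed regulatory sequence or altered enhancer spacing, and restore whatever looks responsible. If sequence beside the enhancer core was replaced, even at the same length, try putting the native bases back, since a core that works alone can be silent between altered flanks.

Next comes silencing or interference after integration, especially if the redesign removed insulators, added CpG-rich sequence or moved the selection cassette. A strong neighboring promoter can suppress a weak tissue-specific one. The fixes are to restore the old arrangement, excise the marker or use a safe harbor site. The third possibility is partial integration, since selection only demands an intact resistance gene. Check with PCR spanning the whole reporter, and linearize plasmids within the backbone before transfecting.

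The quickest way to separate these is to transfect old and new constructs transiently, side by side, into cells that support the promoter, with a transfection control, and read them at 48 hours. If the new one fails there, the construct is at fault. If both work, look at integration and silencing. Include an old stable line if you have one, and measure the endogenous gene, because a change in cell state or differentiation can switch off a perfectly good reporter.

In the existing clones, run RT-qPCR with a no-RT control. Normal transcript levels without signal point to translation, protein stability or detection, so check filters or substrate if the reporter changed, and remember that destabilized versions are much dimmer. Signal returning after a day of trichostatin A or a few days of decitabine supports silencing.

If nothing stands out, return to the working version and add the changes one at a time, comparing stable pools so that individual insertion sites don't mislead you.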